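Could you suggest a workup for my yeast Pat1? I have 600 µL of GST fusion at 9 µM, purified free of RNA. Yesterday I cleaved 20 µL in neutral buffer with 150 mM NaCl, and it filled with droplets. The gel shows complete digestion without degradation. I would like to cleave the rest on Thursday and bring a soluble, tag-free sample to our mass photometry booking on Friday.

Most people would first add concentrated NaCl, dilute a little and centrifuge. With Pat1, that risks leaving your preparation in the pellet, since its condensates withstand salt and glycerol and form even at submicromolar levels. Plan around arginine, and move the main cleavage to Friday, because a day of aging raises the amount needed.

Beforehand, digest fresh aliquots at 9 µM. Within an hour of clouding, bring them to 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at matched protein concentration, with salt and glycerol controls. Yesterday's tube would be a misleading guide.

Examine each by microscopy, centrifuge, and compare the supernatant's Pat1 band with an equal unspun volume. Take the lowest dose that retains nearly everything. Preparative yields are not established, so this check matters.

On Friday, cleave in that dose, having confirmed protease activity, and maintain it through cleanup. Dilute just before recording, with matching arginine in the blank and calibrants. Look for aggregates, and compare two residual arginine levels in case it weakens native oligomers.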